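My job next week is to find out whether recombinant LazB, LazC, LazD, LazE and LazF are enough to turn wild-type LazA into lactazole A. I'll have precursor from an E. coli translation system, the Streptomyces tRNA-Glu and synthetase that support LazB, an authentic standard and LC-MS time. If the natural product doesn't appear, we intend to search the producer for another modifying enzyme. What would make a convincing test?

I need all five enzymes present from the first minute. Going stepwise, azoles first, is tempting, but it could send us hunting for an enzyme we don't need. If I save LazC for last, Ser4 gets dehydrated too, and the main macrocycle is 18 Da light. If I bring in LazC with the dehydratase after the azoles, Ser10 stays unreacted and the macrocycle is 18 Da heavy. Neither outcome would mean a protein was missing.

So I'll combine 2.5 µL of translated LazA with 12.5 µL of a single cocktail: LazB, LazC and LazF at 2 µM each, LazD, LazE and synthetase at 1 µM each, 10 µM tRNA, 5 mM ATP, 10 mM MgCl2, 1 mM DTT and 50 mM Tris, pH 8.0. That gets about 16 hours at 25 °C.

Then I'll look for the doubly charged ion at m/z 701.20, expecting under 1% at 692.20 and 710.20. If its retention time and fragments match the standard, I'll conclude that the five suffice, given LazB's tRNA supply, and call off the search.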